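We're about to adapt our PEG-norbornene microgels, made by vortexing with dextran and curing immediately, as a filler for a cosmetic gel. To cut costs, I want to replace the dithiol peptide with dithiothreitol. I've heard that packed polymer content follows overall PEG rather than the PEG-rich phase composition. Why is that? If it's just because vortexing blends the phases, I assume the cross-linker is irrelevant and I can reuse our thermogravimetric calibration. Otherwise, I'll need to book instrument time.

The linear dependence on overall PEG is established for the peptide recipe, but its cause is unresolved. Vortexing may partly homogenize the phases. Alternatively, gel might form at the interface or in the dextran-rich phase, governed by the supply of cross-linker. In that case your substitution could matter, so you should recalibrate.

Using dithiothreitol, make low-PEG and high-PEG batches on a single tie-line, plus a batch on a second tie-line at one of the same PEG levels. Hold the thiol:norbornene ratio and light dose steady. Give every tube the same minimal wait before curing, since lengthy standing can itself raise content. After identical washing, swelling and packing, divide the mass lost at about 350–425 °C by the wet mass.

Should content track overall PEG, try interpolating to your filler's target on the new line. Should it track the PEG-rich endpoints, formulate by tie-line. For a mixed or absent pattern, review delay and packing, then fit both variables. Book the instrument time, and base the cheaper recipe on its own calibration.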